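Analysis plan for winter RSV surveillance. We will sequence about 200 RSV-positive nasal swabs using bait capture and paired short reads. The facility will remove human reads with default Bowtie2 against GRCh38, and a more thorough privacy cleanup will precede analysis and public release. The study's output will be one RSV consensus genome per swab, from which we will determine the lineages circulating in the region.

Host removal will use Bowtie2 `--very-sensitive-local` against T2T-CHM13. Mates will be aligned unpaired, and a hit by either will remove the pair. We choose this reference because filtering against GRCh38, even strictly, can leave enough human sequence to reveal a patient's sex.

This second pass calls for caution when the outcome is bacterial richness. In nasal metagenomes first cleaned as ours will be, it lowers the number of species Sylph detects per sample by around two-thirds while hardly altering overall composition. Species counts are therefore comparable only under identical filtering.

Our outcome is a viral consensus sequence. RSV loses a negligible share of its reads to this filter in synthetic mixtures, and its coverage is essentially unchanged. Whatever explains the bacterial losses, they give us no reason to relax the filter or run a parallel analysis on less filtered files.

We will record the settings and reference, without describing the reads as guaranteed anonymous. We will build consensus genomes and assign lineages directly from the strictly filtered reads, and deposit those same files.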